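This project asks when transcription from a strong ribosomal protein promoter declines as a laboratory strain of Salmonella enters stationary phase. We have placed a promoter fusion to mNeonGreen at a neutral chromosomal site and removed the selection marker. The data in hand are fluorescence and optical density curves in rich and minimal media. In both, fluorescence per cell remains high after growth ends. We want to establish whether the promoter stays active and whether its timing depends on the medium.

**Reporter design.** Stable mNeonGreen persists after transcription stops, so we will add an ssrA degradation tag, starting with ASV. This is the most consequential choice in the plan. Published half-lives favor the intermediate AAV, but mainly describe GFP on plasmids. At single copy, AAV or the faster LVA can abolish the signal from a strong promoter, probably because the limited protein supply is degraded before maturing. Since mNeonGreen is especially sensitive to tags, we expect ASV to give a half-life of about an hour while preserving a little over half the brightness. Faster tags will only be tried alongside ASV.

**Controls and brightness.** We will confirm that the host has intact ClpXP, the protease that ASV and AAV require. The tagged strain and the untagged fusion at the same site will be compared with nonfluorescent cells, since single-copy signal may leave little margin. If only the tagged strain is dark, we will suspect excessive degradation and weaken the tag or raise expression. Any single-cell follow-up will compare coefficients of variation, which fast tags can increase.

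**Decay.** After verifying drug sensitivity, we will arrest translation with chloramphenicol and spectinomycin, then record fluorescence and optical density every ten minutes for three hours. For each strain we will calculate S = (fluorescence − background)/optical density, followed by R = S(tagged)/S(untagged). The half-life is the time at which R reaches half its initial value. If we substitute another fluorescent protein, we will allow for slower decay, and for early brightening if it matures slowly.

**Validation and readout.** We will repeat the assay in exponential and stationary cultures in both media, then confirm that the reporter tracks a known shutoff. Only then will we compare when S declines in each medium, allowing for the measured decay time.

**Limits.** Our expectations rest on narrow evidence, and other laboratories report mixed outcomes. Behavior during prolonged starvation is unknown. Our own brightness and decay measurements will therefore decide whether ASV is retained.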